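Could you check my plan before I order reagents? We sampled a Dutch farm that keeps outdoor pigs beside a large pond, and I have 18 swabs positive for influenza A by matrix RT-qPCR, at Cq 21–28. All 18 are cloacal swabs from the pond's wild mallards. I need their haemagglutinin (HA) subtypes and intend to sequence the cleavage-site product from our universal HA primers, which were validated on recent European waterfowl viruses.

Go ahead with your universal pair. Primers validated mainly on bird viruses can miss most European pig samples, even strong ones, probably because they fit swine HA lineages poorly. That situation calls for a pool with one pair per lineage. Your positives all come from mallards, however, so they belong to the population your primers were validated for. Run the established RT-PCR with positive and no-template controls, purify and sequence the products, and compare the reads with avian HA references. There is no reason to design new primers for this job.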